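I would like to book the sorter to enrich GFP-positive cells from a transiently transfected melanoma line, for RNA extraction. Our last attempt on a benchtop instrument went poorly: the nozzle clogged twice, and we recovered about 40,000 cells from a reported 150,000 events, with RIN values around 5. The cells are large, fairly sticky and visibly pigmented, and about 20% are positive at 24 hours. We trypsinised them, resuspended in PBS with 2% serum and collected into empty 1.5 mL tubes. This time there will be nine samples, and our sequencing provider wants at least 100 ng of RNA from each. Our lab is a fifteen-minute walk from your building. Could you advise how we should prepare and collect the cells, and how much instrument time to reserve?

Please reserve four hours, and request the 100 µm nozzle at about 20 psi, or 130 µm if the cells exceed roughly 25 µm in suspension. That allows 15 to 20 minutes per sample, plus setup and rinses. Aim for 100,000 to 150,000 positive cells each, which at around 10 pg of RNA per cell leaves ample margin. Last time, clumps probably caused the clogs, while the dry tubes cost you both cells and RNA quality.

Bring 2 to 3 million cells per sample. Wash away floating cells, detach with Accutase or TrypLE, and resuspend at about 3 million per mL in calcium- and magnesium-free PBS with 1% BSA, 25 mM HEPES and 2 mM EDTA. If the suspension is stringy, first treat for ten minutes with 100 µg/mL DNase I in magnesium-containing buffer without EDTA, then wash. The walk is fine on ice, but harvest in two or three batches if someone can help, mixing conditions across batches. Filter through 35 to 40 µm mesh just before sorting. Bring untransfected cells for gating and DAPI to exclude dead cells.

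Sort directly into 750 µL of TRIzol LS, subject to our local safety check. Each tube takes 250 µL of sorted liquid, roughly 70,000 cells with the 100 µm nozzle, so prepare two per sample. Top up any shortfall with RNase-free water, mix immediately and freeze on dry ice. With the larger nozzle, collect instead into BSA-coated tubes containing cold medium, then pellet and lyse straight away.

Melanin can copurify with RNA, distorting absorbance readings and inhibiting reverse transcription. Use a column cleanup with DNase, which also removes plasmid, and quantify by Qubit. If the eluate is brown, use a melanin-removing column such as Zymo's OneStep PCR Inhibitor Removal.

I would book a one-hour pilot first, extracting sorted and unsorted cells side by side. Aim for a RIN of 8 or above. If both are poor, look at the harvest or extraction, and if only the sorted RNA is poor, we should shorten the wait or use the larger nozzle.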